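A protein biochemist would naturally assume that a folded protein can spare its membrane anchor. Yet anchorless Bcl-xL can stop inhibiting a calcium channel, although its relative Bcl-2 tolerates the cut. Possibly the anchor positions it at the membrane.

Likewise, clean trimers of the synaptic scaffold gephyrin form no stable complex with their partner collybistin in plain buffer. Assembly takes larger oligomers or brain lipids, probably because trimers suppress a necessary self-contact. Both simplifications remove support that looked dispensable.

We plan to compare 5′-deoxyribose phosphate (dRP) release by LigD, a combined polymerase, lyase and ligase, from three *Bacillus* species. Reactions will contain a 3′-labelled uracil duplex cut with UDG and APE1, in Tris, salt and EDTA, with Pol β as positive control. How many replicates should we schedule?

Replication helps only if this reduced mixture supports activity.

| Case | Simplification | Missing support |
|---|---|---|
| Bcl-xL | Truncation | Anchor |
| Gephyrin | Trimers in buffer | Oligomers or lipids |
| LigD | No synthesis | Upstream end abutting downstream duplex |

All three enzymes could look reproducibly inactive while Pol β, like Bcl-2, offers false reassurance.

Although release needs no metal, *B. subtilis* LigD performs it detectably only after the one-nucleotide gap is filled. Suspect this in its relatives, and schedule a pilot first. Drop the EDTA, add 0.6 mM MnCl₂, and test each enzyme with and without 10 µM templated nucleotide. Alternatively, compare the gap with a pre-filled nick bearing a dangling dRP. Choose replicate numbers from the scatter under conditions that support release.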